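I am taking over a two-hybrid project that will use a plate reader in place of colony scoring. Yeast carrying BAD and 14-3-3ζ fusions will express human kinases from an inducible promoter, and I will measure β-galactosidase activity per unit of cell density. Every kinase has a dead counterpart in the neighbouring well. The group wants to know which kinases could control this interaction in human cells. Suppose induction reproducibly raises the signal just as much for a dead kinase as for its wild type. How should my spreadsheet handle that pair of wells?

Each reading comes from reporter enzyme made when the two fusion proteins meet in a yeast nucleus. The instrument puts a number on that, but it cannot tell me why they meet. Phosphorylation could do it, and so might a kinase that tethers one fusion to the other.

My first instinct is to divide the wild-type signal by the dead signal and delete anything near one. But such a ratio only says that the reporter gets by without normal activity. It doesn't tell me whether BAD is phosphorylated, or what would happen in a human cell.

PAK5 is the case to remember. With estrogen receptor α and 14-3-3β, its dead mutant supports two-hybrid growth. In HEK293 cells, overexpressed active PAK5 increases phosphorylation of the receptor and its pull-down by 14-3-3β, and the mutant doesn't. That involves a growth readout and a different pair of proteins, so I don't know that it carries over to my wells. Still, my deletion rule would rest on the same faulty inference.

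Here is a procedure I can work with.

1. I will keep reproducible hits with a signal in both wells and have the spreadsheet call them undetermined.
2. I will begin follow-up with kinases that need activity in yeast and show no detectable binding to 14-3-3ζ, then move to the undetermined ones.
3. For each, I will express BAD in mammalian cells alongside active kinase, dead kinase or empty vector, with the two kinase levels matched.
4. I will immunoprecipitate BAD and normalize its phosphoprotein stain to its total protein stain.
5. I will separately compare the BAD captured from each lysate by immobilized recombinant 14-3-3ζ.

More capture with active kinase would mean that the neighbouring wells missed an activity-dependent effect. I will run the pull-down even if the stain is flat, since an overall stain can overlook one changed site. The ratio gets a column for setting priority, and every reproducible hit keeps its row.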